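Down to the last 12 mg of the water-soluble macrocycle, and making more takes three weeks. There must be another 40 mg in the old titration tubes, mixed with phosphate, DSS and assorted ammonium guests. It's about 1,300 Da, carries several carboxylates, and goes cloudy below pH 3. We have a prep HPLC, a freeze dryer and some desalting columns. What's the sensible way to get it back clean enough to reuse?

Precipitate it with acid, then use prep HPLC to remove any guests that come down with it. Try a tenth first, and keep every supernatant.

- Pool the tubes, freeze-dry and redissolve at about 10 mg/mL. Add HCl to pH 1.5 to 2, assuming it tolerates acid, and chill for an hour. Centrifuge and wash three times with a little cold 10 mM HCl to remove most of the phosphate, DSS and guests.

- Redissolve with minimal base and run on C18, starting with 10 to 90% acetonitrile in water with 0.1% TFA. Check solubility in the starting eluent first. If it clouds, use more acetonitrile or switch to 10 mM ammonium bicarbonate, then reprecipitate with acid to remove ammonium.

- Freeze-dry and restore your usual salt form, using one equivalent of NaOH per carboxylic acid for the sodium salt.

You can skip the HPLC if the washed solid is already clean by proton and phosphorus NMR. If it won't pellet, capture it on a C18 cartridge instead. Avoid ordinary size-exclusion desalting columns, because at 1,300 Da it will largely run with the salts.

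Before reuse, measure its content by quantitative NMR and repeat one known titration, since leftover guest makes binding look weaker. Keep it separate from your 12 mg until that agrees.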